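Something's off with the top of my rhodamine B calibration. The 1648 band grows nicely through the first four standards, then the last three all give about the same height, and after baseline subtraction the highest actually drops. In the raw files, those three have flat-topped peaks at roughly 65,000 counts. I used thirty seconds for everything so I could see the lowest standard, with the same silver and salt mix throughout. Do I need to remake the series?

No, your standards are probably fine. Flat tops at about 65,000 counts mean the detector is saturating, since a 16-bit readout stops at 65,535. The highest standard appears to drop because its background keeps rising while the peak cannot, leaving less after subtraction. Those three spectra can't be recovered, so remeasure them.

Shorten the exposure until the top standard peaks at around 40,000 to 50,000 raw counts, trying 3 seconds first. Then run the whole series and a blank at that setting, adding accumulations to recover the lowest standard. Ten accumulations of 3 seconds collect the same light as one of 30, with only a little more read noise. Alternatively, keep 30 seconds for the low standards and plot dark-subtracted counts per second, measuring one middle standard both ways to check that they agree. Check the fourth standard too, as it may be close to saturation.

If the original mixtures have been standing in salt, mix fresh aliquots from your existing dye solutions and read each at the same time after adding salt. Should the curve still level off with no clipping, the silver surface is probably filling up, so fit the lower range and dilute stronger samples into it.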